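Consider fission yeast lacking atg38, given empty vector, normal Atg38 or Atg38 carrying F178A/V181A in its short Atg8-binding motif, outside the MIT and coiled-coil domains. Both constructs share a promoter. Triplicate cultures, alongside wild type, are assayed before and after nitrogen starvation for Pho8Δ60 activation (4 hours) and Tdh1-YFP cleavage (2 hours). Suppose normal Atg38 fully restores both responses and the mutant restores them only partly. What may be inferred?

If this experiment were to mislead, the likeliest hidden step would lie between transcription and functional protein. A shared promoter does not guarantee equal abundance, and an unstable mutant would give partial rescue in both assays while every control behaved properly. To explain the result, however, the substitutions would have to deplete Atg38 enough to limit its PI3K complex. Short Atg8-binding motifs generally lie in exposed, flexible regions, with their hydrophobic residues docking into Atg8 instead of supporting their own protein's fold. Here the MIT and coiled-coil domains are untouched, so substantial destabilisation is unlikely. An immunoblot would be useful confirmation, but there is no particular reason to expect a loss.

A reporter artefact is less plausible still. Pho8Δ60 activation and Tdh1-YFP cleavage both need vacuolar proteolysis, but they follow different cargoes by different measurements, and a small change in an early autophagy factor is unlikely to impair the proteases themselves. Unstarved samples account for baseline differences, and full rescue by normal Atg38 shows that the expression system is adequate.

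The reasonable inference is that the Atg8-binding motif is needed for fully efficient starvation-induced bulk autophagy, most probably through the Atg38–Atg8 interaction. Activity above empty vector shows that the mutant retains some function, whether through motif-independent roles or residual binding. These assays do not measure binding directly, nor do they distinguish fewer autophagosomes from smaller ones.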